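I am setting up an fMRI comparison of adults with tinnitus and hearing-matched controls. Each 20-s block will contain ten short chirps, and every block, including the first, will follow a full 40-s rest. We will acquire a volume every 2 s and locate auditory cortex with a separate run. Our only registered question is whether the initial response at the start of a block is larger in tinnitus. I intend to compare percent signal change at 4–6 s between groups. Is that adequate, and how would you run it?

Yes, it is adequate. Blocks like yours need extra care when the claim concerns the plateau, or the fall from peak to plateau. Each brief stimulus leaves a BOLD undershoot, and in a linear model those undershoots build up and pull down the later signal. Groups can then appear to adapt differently even though neither adapts.

Your question concerns only the initial response after a full rest. At 4–6 s the undershoots within the block have not yet accumulated, and 40 s allows the preceding block's response to settle. You can use the ordinary analysis.

1. Preprocess both groups identically, and set the motion exclusion rules before looking at group results. This keeps data quality decisions independent of the answer.

2. Define each person's auditory region from the separate run, so that voxel selection does not depend on the responses you are testing.

3. Extract the region's mean signal around every block. Take the average at −4, −2 and 0 s relative to onset as that block's baseline.

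4. Calculate percent change as 100 × (signal − baseline) / baseline, and average across usable blocks for each person.

5. Plot the timecourse pooled across both groups to confirm that 4–6 s captures the initial peak. Do not choose a window by where the groups separate most.

6. Average the 4-s and 6-s samples, giving one value per participant.

7. Compare those values with Welch's t-test, or with regression if you registered covariates. Report both group means, their difference and its 95% confidence interval.

Describe the result as the response to the start of the chirp train, since the first few chirps all contribute to it. There is no reason to match participants on their post-block signal or to buy extra scans of isolated chirps. Go ahead with the 4–6 s comparison as registered.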